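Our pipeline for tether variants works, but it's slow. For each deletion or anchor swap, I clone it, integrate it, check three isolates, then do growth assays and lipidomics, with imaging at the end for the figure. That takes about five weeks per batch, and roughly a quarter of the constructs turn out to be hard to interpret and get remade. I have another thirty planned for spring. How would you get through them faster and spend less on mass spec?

Move imaging to the front. Look at transformants as soon as they grow, beside the full-length protein and an ER marker, and blot for intact protein. Your hard-to-interpret quarter probably includes unstable or mislocalised variants, which you could catch within days. Check this by reviewing the old failures.

Clone all thirty in parallel into one backbone, with two endpoints for risky deletions, since new ends and junctions can change stability. In some tethers, a long disordered linker can clump once it loses an anchor, so image those deletions first and have an anchor swap or shorter linker ready. Screen three isolates, then take two that agree into plate-based growth assays.

Reserve lipidomics for perhaps eight to ten well-behaved variants that answer distinct questions, including some that grow normally, as growth can miss lipid changes. Freeze matched pellets in triplicate and submit them together with wild-type and null controls. A targeted panel or TLC is cheaper if only a few lipid classes matter.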